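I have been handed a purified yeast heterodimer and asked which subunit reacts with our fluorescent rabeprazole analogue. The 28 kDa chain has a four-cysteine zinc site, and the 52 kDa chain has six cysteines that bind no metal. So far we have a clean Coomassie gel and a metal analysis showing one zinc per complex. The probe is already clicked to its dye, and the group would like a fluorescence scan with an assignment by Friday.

My first thought is to label and then quench, but the probe attaches through a disulfide. Any free thiol can attack that bond, including those on the large chain and the ligands released when a modified site loses zinc. I could get a faint smear at the real target and a convincing band at its partner. Quenching afterwards would not put the label back.

So I need N-ethylmaleimide (NEM) in the tube throughout a very short labelling. It caps free thiols, while zinc-bound cysteines largely escape it and still capture the probe, apparently because the probe is activated at the metal.

I will thaw the complex on ice and dilute it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators. I will mix 10 µL with 10 µL of fresh 40 mM NEM in that buffer and wait 10 minutes at room temperature. Leaving the NEM in, I will add 10 µL of 3 µM probe, giving 1 µM probe and about 13 mM NEM. After 2.5 minutes, I will add non-reducing sample buffer, run the gel and scan it.

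Zinc protection is incomplete, so I must keep to those times and cannot read brightness as occupancy. The evidence for the benefit is also narrow and qualitative. I will therefore compare 0, 1, 10 and 50 mM NEM and keep the lowest that gives a sharp, selective band. On protein treated with NEM alone, the intact mass gain divided by 125 Da should roughly match the number of non-coordinating cysteines.

My negative controls will be the non-activatable thioether probe, reduction after labelling, and 2.5 mM EDTA with 1% SDS. Neither NEM nor EDTA alone serves that purpose. To confirm the site, I will mutate several ligands one at a time, since one may be dispensable.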